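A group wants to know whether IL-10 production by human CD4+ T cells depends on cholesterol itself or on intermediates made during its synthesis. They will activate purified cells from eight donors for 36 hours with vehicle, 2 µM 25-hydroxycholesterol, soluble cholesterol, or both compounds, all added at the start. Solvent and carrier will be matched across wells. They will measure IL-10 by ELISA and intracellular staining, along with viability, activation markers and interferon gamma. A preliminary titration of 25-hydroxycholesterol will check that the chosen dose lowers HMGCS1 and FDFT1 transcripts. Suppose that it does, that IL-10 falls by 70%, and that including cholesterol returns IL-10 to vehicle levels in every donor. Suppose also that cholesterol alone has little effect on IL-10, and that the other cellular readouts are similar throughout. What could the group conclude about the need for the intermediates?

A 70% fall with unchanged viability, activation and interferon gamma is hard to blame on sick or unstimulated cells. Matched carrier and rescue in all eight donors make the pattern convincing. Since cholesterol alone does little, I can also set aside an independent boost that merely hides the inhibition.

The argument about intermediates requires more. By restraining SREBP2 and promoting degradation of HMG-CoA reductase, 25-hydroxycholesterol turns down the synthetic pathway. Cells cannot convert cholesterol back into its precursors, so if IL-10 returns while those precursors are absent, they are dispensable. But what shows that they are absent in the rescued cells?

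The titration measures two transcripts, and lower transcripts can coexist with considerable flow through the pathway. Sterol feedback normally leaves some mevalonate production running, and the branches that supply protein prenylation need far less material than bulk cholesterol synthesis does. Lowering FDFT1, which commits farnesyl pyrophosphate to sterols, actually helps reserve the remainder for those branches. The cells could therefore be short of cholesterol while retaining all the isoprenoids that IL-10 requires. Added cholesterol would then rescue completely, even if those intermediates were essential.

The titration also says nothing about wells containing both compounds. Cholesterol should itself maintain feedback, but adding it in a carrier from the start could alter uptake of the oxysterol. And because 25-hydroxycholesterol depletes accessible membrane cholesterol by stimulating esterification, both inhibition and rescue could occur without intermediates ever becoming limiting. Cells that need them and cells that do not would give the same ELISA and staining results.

Interference between the two sterols would undercut even the claim that cholesterol was lacking. If the added cholesterol keeps the oxysterol from acting, synthesis could resume and bring the intermediates back along with IL-10. Cholesterol alone would still do little, and every donor would still show rescue. The design only leaves this possibility open, but limited experimental evidence in activated T cells suggests taking it seriously, because soluble cholesterol can restore the repressed transcripts despite textbook feedback. Why it does so is unknown.

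The group can conclude that cholesterol counteracts the oxysterol's suppression of IL-10, with the need for intermediates unresolved. They should measure HMGCS1 and FDFT1 in all four conditions within each donor. If the transcripts recover with IL-10, the rescue cannot distinguish cholesterol supply from renewed synthesis or neutralisation of the oxysterol. If they stay low, cholesterol probably bypasses the block, although residual flow could still provide essential isoprenoids. To address that, they should add a statin to cholesterol-supplied cells, with and without mevalonate. A fall in IL-10 that mevalonate reverses would point to a need that cholesterol cannot meet.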